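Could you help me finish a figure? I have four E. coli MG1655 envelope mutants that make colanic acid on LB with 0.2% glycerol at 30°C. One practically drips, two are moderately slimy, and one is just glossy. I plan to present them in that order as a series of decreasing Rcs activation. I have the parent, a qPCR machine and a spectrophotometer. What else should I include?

Leave the order open until you have transcript data. Your dripping mutant may just shed more polymer, while the glossy one could retain its capsule and be far more activated. Evidence for this comes from few strains, so neither order is safe to assume.

First, grow all five strains in the same medium at 30°C, sampling exponential and stationary phases because rankings can change.

Next, test your harvest. Spin 1 ml at 3,300 × g for 10 minutes and compare mid-depth turbidity with the starting value. Cells with anchored capsule can stay suspended. If the liquid is cloudy, extract RNA from whole culture so that you keep them.

Then run RT-qPCR for *wza* and *rprA*. Subtract the 16S rRNA Ct from each target Ct, and subtract the parent's corresponding difference to obtain ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt). Order your figure by these values, and label the photographs as colony appearance.

Finally, confirm that deleting *wcaJ* or *rcsB* removes both the slime and any resistance to pelleting.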